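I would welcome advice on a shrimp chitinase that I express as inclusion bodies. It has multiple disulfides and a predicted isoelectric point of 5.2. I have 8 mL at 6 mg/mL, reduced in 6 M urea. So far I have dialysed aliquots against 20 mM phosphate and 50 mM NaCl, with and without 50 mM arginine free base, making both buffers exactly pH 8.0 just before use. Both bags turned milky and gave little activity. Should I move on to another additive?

Adjusting the pH last is standard practice, but here it cancels one of the things arginine does. Left alone, the free base would put your buffer near pH 10–10.5, where stronger charge repulsion and faster disulfide reshuffling may favour folding. Test that condition before abandoning the additive.

Start with the buffers, which matter most. Prepare your phosphate and NaCl at pH 8.0, then stir in 8.71 g of arginine base per litre. Write down the pH at cold-room temperature and add no acid to the main portion. Use HCl to take a second portion to 9 and a third to 8. You have enough protein for a fourth bath of carbonate without arginine, matched to the highest pH, which will show whether alkalinity is sufficient.

For each condition, stir 0.25 mL of protein on ice. Drip in 0.25 mL of the corresponding buffer containing 2 M urea, then 0.5 mL and 1 mL containing 1 M urea. Finish with 1 mL of urea-free buffer containing 0.2 M arginine, titrated only for the pH 9 and pH 8 samples. Use plain carbonate for the control. Each sample is now 3 mL at 0.5 mg/mL.

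Dialyse them separately in the cold for about 16 hours, renew the baths, and allow another 6–12 hours. Read turbidity at 340 nm, centrifuge, and determine soluble protein and specific activity in one assay buffer. A non-reducing gel will reveal disulfide-linked oligomers. Scale up whichever condition returns the most activity overall, even if another looks clearer, and check a folded aliquot in storage buffer before transferring everything. Save glutathione for its own test, as precipitation can follow an encouraging start.

This pH effect has only been described qualitatively for one protein, so yours may differ. Alkali also encourages deamidation, disulfide damage and carbamylation by urea. Make urea solutions that day, keep to the times, and drop the approach if your enzyme proves alkali-sensitive.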